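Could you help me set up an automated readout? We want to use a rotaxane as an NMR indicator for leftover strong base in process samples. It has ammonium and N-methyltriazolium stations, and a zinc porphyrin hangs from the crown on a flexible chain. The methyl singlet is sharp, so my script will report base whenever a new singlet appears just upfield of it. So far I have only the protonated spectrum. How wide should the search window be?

Center the window about 0.6 ppm downfield instead, or you risk missing every positive sample. Upfield movement is typical of porphyrin-free shuttles. Your dication probably curls up so that the porphyrin shields the unoccupied triazolium, and the crown's arrival breaks that contact.

The size and explanation are less certain than the direction, so set the width using a deliberately deprotonated sample. Verify that it switched by finding the triazolium C–H about 1.5 ppm downfield and the methylenes beside the ammonium about 1.2 ppm upfield of their starting positions.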